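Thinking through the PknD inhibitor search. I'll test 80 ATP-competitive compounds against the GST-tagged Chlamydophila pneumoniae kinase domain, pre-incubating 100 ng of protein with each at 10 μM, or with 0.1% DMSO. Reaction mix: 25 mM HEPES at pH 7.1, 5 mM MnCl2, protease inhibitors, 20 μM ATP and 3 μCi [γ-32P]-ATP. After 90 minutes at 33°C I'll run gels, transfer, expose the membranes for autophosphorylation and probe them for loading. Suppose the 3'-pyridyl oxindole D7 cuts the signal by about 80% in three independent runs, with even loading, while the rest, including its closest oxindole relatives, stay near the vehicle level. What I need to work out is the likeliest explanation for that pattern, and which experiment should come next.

I have one reproducible hit among 80 compounds, and even loading argues against loss of protein. With autophosphorylation as the readout, there is also no coupling enzyme or optical signal for D7 to disturb.

Could it be forming aggregates that inactivate the kinase? That is possible at 10 µM with little protein and no detergent. However, D7 would have to aggregate enough to remove most of the activity while its closest relatives did essentially nothing. Small structural changes can alter aggregation, but this selectivity is more naturally explained by fit to a binding pocket, especially with an ATP-site scaffold competing against only 20 µM ATP. Chelation is no better an explanation, since manganese exceeds D7 500-fold.

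My likeliest reading is that D7 directly inhibits PknD, probably at the ATP site, with the 3'-pyridyl group supplying a contact or geometry that its relatives lack.

Next I would run a D7 dose response, roughly 0.1–30 µM, at low and high ATP, using a reaction time in the linear range and an inactive relative as control. I expect graded inhibition that weakens as ATP rises. A parallel series with 0.01% Triton X-100 cheaply checks aggregation, and I expect the inhibition to survive it.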